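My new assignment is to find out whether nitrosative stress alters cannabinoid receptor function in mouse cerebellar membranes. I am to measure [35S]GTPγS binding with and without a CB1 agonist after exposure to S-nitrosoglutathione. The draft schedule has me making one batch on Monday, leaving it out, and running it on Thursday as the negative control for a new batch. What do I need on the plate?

My signal will come from agonist-driven loading of labeled nucleotide onto G proteins, so anything in the added solution that disturbs this process enters the counts. Monday's tube will still hold decay products and the synthesis mixture, however little S-NO absorbance remains.

I know that S-nitrosocysteine left for two days in light and air almost abolishes receptor-stimulated binding in rat brain sections. With a different donor and mouse membranes, I should watch for similar trouble and let the plate settle it.

I will age a thiol-free vehicle beside Monday's batch. On Thursday I will measure basal and agonist-stimulated binding with that vehicle, aged donor, fresh donor and buffer.

If the aged donor has decayed and matches buffer on both measures, I can keep it as a control. If it inhibits, it goes. If aged vehicle also inhibits, I will look at the mixture itself.

On every branch, I will make the active donor just before use and claim specificity only if dithiothreitol reverses its effect and other fresh S-nitrosothiols reproduce it.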